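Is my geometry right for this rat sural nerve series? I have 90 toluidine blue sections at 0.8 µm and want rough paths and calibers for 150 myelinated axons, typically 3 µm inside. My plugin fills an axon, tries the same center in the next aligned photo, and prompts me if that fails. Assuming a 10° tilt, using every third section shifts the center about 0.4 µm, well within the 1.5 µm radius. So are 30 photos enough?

Take all 90. Your arithmetic describes a straight, regular tube in perfectly aligned images. Real axons wander and change shape, and with so few pixels inside them, even slight misalignment can land the seed on myelin.

Below about 4 µm, tripling the spacing can more than quadruple the prompts per step. You would have a third of the photos and roughly half again as many corrections.

Estimate the work as 150 × 90 × your prompts per axon per image at 0.8 µm. Without a pilot at wider spacings, multiply that total by about 1.35 for every second section or 1.45 for every third. These factors have limited support and count interruptions, not hours. To check them, trace the same axons over one short length at all three spacings, keeping the smallest properly represented, and compare totals.

Use grayscale, aim for ten pixels across each axon, and hand-draw circles where filling is impossible. Finally, check for path jumps, abrupt area changes and traces in gaps between sheaths, which may never trigger a prompt.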